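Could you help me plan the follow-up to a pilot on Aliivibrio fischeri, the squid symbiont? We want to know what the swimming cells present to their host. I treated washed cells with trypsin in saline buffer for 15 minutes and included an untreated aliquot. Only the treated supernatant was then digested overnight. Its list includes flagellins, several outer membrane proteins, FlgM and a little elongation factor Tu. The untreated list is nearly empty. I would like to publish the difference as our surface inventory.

Sort the hits into surface-anchored, secreted and cytoplasmic classes before you take any difference between the lists. FlgM belongs with the secreted proteins. Such proteins can appear only when trypsin is present, because the treatment may alter their release or recovery. Subtraction would then put them in your inventory without evidence that they reside on the surface.

For the repeat, split washed, mid-log cells into treated and untreated aliquots. The usual starting point is 2 µg/mL trypsin for 15 minutes at 37°C, but your marine organism needs its salt and a cooler temperature, so adjust both aliquots alike. Keep the incubation short, since secreted proteins accumulate over time.

Remove the cells, then digest both supernatants with fresh trypsin for about 20 hours. Your pilot control was never digested, so intact proteins in it would have been missed. Do not be surprised if FlgM is still absent after you fix this. Its absence would then be hard to blame on digestion, but it would prove neither surface location nor zero secretion.

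Next, examine ribosomal proteins and elongation factor Tu in every sample, and ask whether FlgM tracks them. Strong FlgM in samples with little lysis argues against simple leakage.

Build the inventory from the anchored class, and give trypsin-only secreted proteins their own table headed "protease-dependent recovery." Do not call a region buried because it yielded no peptides, since exposed folds can resist trypsin.

The mechanism is unresolved, and the limited evidence comes from Salmonella, so your repeat must show whether the pattern holds here. If the cause matters, try three checks that have yet to be validated for this purpose. Add intact protein to a control before cell removal to measure handling losses, substitute inactivated trypsin to test the need for cleavage, and immunoblot pellets and supernatants to follow release.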